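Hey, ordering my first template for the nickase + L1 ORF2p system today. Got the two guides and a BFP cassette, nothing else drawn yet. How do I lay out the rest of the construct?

From 5′ to 3′, I'd use a T7 promoter, a short leader, a target-matching arm, the BFP cassette, a primer-binding arm and an encoded poly(A) tail of about 100 bases, followed by a unique linearization site. This assumes ORF2p comes on a separate mRNA. If your protocol uses one RNA, put the L1 coding region first and the arms and cassette in its 3′ UTR, which exploits ORF2p's preference for its own transcript.

Draw the finished allele first. With H840A nickase, the guides should nick opposite strands with their PAMs facing inward, and the sequence between the nicks gets replaced. The 3′ arm must be complementary to the free 3′ DNA end at the first nick. The 5′ arm has the same sequence as the free end at the second nick, so its cDNA copy can anneal there. D10A nicks the other strand, so check which you have.

Start with arms of about 30 bases, since much longer ones can reduce efficiency. With a short, prime editing style 3′ arm, ORF2p can apparently start on the poly(A) tail instead, leaving extra bases at that junction even in blue cells.

Give BFP a compact promoter and polyadenylation signal, and put the cassette antisense to the RNA so the template itself can't produce blue cells.

Before ordering, confirm that the finished allele destroys both guide sites, and match the transcription start to your cap reagent. Add primers to amplify and sequence both junctions to the order, and plan a control without ORF2p.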